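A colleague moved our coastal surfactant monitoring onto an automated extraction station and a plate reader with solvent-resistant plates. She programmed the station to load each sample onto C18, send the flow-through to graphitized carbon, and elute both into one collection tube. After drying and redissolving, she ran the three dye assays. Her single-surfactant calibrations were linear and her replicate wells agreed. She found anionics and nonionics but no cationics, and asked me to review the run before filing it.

The shared collection tube is the step to change. C18 recovers mainly anionics and carbon mainly cationics, with nonionics on each, and the program remixes them. Anionics can then suppress the cationic response until nothing is detectable, so her result does not show absence. Cationics can also inflate the cobalt thiocyanate reading for nonionics, by tens of percent at equal concentrations and severalfold in large excess. A plate reader sees the same chemistry as a cuvette, and neither single-surfactant standards nor agreeing wells would expose the problem.

She should extract fresh portions and assign a tube to each cartridge. After drying and redissolving in known volumes, each tube needs wells for all three assays, because some crossover remains, and each cartridge type needs procedural blanks. Her spreadsheet should convert the six readings to concentrations and only then combine each class as (C₁V₁ + C₂V₂)/V_sample, where V₁ and V₂ are the extract volumes.

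The size of these effects is known for only a few surfactants, so she cannot rescue the old run with a correction factor. She should include cationic spikes of both extracts, where low recovery would point to persistent masking.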